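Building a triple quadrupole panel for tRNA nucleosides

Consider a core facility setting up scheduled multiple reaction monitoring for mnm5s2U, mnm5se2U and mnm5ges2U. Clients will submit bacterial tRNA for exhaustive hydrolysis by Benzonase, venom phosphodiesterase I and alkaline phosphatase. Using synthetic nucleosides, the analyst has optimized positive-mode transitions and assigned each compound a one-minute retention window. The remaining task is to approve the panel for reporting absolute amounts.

A scheduled panel records only what it is told to record. This hydrolysis can deliver a portion of each analyte as an unidentified species 154 Da heavier, which transitions built from nucleoside standards will miss. A further portion survives as a dinucleotide with uridine. Monitoring its disappearance is insufficient, since breaking it down apparently also yields the heavier species. Develop the panel as follows.

1. Acquire unscheduled survey scans of a real digest. For mnm5s2U, mnm5se2U and mnm5ges2U respectively, seek the heavier species near m/z 458.1, 506.0 and 594.2. Include the nucleosides at 304.1, 352.0 and 440.2 and the dinucleotides at 610.1, 658.1 and 746.2. Reprocessing existing panel files cannot recover unrecorded ions.

2. Cover the full gradient, because retention may differ among forms. If high-resolution scans are available, extract the heavier species within ±0.2 and then refine its mass.

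3. Establish that each candidate has the appropriate isotope envelope and modified-base product ions, and is missing from a blank containing only enzymes. Build transitions and windows from the observed fragments and retention times.

4. Convert each form's area to an amount with its own response factor, and add the three amounts. Ionization and fragmentation efficiencies can both differ, so applying the nucleoside slope throughout must be labeled semiquantitative.

5. Challenge the sum with several enzyme loads and hydrolysis times. It should remain level. Where possible, measure recovery from a quantified modified oligonucleotide. Added free nucleoside may be recovered perfectly despite losses during release from RNA.

6. Approve conventional calibration where the other forms prove negligible. Where they are appreciable and cannot be calibrated, offer lower bounds or detection, or validate another enzyme mixture with these same checks.

The heavier species is known only qualitatively, from negative-mode measurements in one laboratory. Its yield and mechanism remain undetermined, which rules out a universal correction factor.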